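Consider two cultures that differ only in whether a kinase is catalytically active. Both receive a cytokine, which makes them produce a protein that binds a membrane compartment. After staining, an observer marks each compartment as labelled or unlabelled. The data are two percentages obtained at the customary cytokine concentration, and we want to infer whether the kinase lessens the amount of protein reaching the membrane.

These percentages arise in three stages: cytokine dose sets the target pool T, available target binds the membrane, and the observer calls anything brighter than a cutoff c positive.

Suppose the kinase can keep at most K units of target off the membrane, and intensity is proportional to what remains. For T greater than K, control intensity is aT and active-kinase intensity is a(T − K). Therefore:

Reduction = 1 − (mean active intensity / mean control intensity) = K/T.

When T is 2K, loading halves. When T is 50K, the same kinase removes just 2%. Scoring then discards more information, since compartments at 10c and 2c are both positive despite a fivefold difference.

The method follows: make T small and measure intensity. Titrate the cytokine, for IFNγ from 0.1 to 200 U/ml plus an untreated control. Compare cultures along the rising curve, including the lowest reliably measurable dose, at matched target expression. Select compartments by an independent marker, hold exposure fixed and unsaturated, subtract background and apply the formula.

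Limited kinase capacity is a plausible but unproven model. Check its prediction that the reduction shrinks as dose increases.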